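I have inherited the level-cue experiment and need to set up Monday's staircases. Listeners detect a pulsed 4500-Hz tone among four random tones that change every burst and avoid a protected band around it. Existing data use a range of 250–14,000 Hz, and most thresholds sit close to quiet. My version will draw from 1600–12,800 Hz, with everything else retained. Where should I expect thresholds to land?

Density suggests a few decibels higher, but that assumes the signal still stands out. With random tones confined to three surrounding octaves, that easy segregation can largely vanish despite the protected band. I'll allow about 20 dB more in starting levels and limits, and expect listeners to look more alike. My first estimate of each co-located threshold will come from an otherwise identical masker drawn within a third of an octave of the signal. Evidence for 20 dB is thin, so I'll interleave both ranges and measure spatial release separately in each.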